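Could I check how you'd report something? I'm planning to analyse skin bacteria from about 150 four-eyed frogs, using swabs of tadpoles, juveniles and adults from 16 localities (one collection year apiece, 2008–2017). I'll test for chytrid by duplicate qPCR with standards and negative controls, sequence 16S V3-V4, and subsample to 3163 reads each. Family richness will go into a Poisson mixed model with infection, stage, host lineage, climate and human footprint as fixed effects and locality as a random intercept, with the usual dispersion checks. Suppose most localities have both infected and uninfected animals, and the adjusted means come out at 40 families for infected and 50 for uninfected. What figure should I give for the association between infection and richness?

Let's start with what we are counting, which is the number of bacterial families appearing among 3163 reads from a swab. Infection is measured separately by controlled qPCR. If infection had no association with richness, what else could give us 40 versus 50?

We might first suspect collection year, since older swabs could have degraded or communities could have changed over nine years. To produce this gap, year would have to track infection and shift richness by around ten families or more. But each locality has just one year, so its intercept takes up what its swabs share, including storage age. Most localities contain both infected and uninfected animals, giving us comparisons within the same place and year. If a time trend were the whole story, both groups would rise and fall together, with no gap within localities. A random intercept lets in some between-locality information, so we can confirm the estimate with locality fixed, but a large change is unlikely. Year is more troublesome for interpreting climate and human footprint. Stage, which could affect both infection and richness, is already in the model.

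We should also ask whether something could crowd families out of the reads. Chytrid nuclear rRNA genes aren't targets of bacterial 16S primers, and with routine removal of organelle reads before subsampling, fungal DNA should not use up the allowance. A bacterial bloom could push rare families below detection, but that would be a real community difference. It simply means we describe richness at this depth without claiming that ten families have vanished from the skin.

So we divide 40 by 50 and report an adjusted richness ratio of 0.80: infected animals had 20% lower family richness, or about ten fewer families per 3163 reads. The corresponding log-scale coefficient is about −0.22, and exponentiating its confidence limits gives the interval for that association.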